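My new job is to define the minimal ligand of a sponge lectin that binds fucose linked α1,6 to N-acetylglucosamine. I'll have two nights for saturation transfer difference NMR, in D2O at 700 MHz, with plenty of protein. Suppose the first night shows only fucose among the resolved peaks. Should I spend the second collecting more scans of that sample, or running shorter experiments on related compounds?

The first option would have me define what is necessary by what is visible. Wherever visibility takes an additional step, the list of active parts comes out too short. I think of young brain organoids, whose hormone-converting enzyme shows up in broken tissue but can seem absent from measurements of the medium, possibly because the product never gets out intact.

For my inner sugar, the additional step is passing saturation to a nonexchangeable proton that I can resolve. A hydroxyl contact beside overlapped protons could escape me however long I averaged. I'd then publish fucose as the whole motif, with a beautifully clean spectrum. Such hidden dependence occurs with sialylated glycans, though here I can only suspect it.

Fucose-only signals can't tell me that fucose is enough, so the second night goes to related compounds. I'll run methyl α-L-fucoside, the α1,3-linked isomer and the parent, matched at 2 mM ligand, 40 µM protein and 288 K. If all bind, fucose suffices. If only the parent binds, the neighbour probably matters, and I'll report the others as undetectable at 2 mM, then measure affinities.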